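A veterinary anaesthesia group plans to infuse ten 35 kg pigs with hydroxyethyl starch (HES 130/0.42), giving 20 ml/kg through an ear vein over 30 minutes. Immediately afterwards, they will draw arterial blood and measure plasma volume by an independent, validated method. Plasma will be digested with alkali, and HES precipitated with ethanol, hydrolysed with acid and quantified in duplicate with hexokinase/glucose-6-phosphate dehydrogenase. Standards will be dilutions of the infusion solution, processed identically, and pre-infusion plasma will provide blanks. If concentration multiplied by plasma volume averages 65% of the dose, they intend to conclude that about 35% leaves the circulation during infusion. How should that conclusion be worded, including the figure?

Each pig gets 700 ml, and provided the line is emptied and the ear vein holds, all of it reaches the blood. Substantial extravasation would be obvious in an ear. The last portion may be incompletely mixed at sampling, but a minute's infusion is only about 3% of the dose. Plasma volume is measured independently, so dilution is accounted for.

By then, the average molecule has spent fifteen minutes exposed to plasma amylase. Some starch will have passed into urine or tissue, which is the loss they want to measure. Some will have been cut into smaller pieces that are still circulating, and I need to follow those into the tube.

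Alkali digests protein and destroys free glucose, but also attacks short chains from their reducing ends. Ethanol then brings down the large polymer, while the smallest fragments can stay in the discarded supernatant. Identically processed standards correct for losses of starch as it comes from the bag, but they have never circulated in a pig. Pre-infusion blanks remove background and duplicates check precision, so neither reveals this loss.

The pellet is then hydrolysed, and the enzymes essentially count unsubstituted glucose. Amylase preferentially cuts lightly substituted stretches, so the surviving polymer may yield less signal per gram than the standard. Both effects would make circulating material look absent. The 35% figure thus assumes that starch exposed to a pig's circulation during the infusion still behaves like starch from the bag. Subtraction magnifies any failure of that assumption. If the assay reads just a fifth low, 81% of the dose remains and only 19% has gone, little more than half the proposed loss.

The chemistry gives me the direction, but the speed and size had to be learned by measuring. With this product in pigs, substitution tends to have made most of its rise by the end of infusion, and counting all the glucose units gives concentrations some 15 to 30% higher. Apparent retention of 65% then becomes about 75 to 85%. That range is approximate, and any fragments left in the supernatant would make the true loss smaller still. Splitting each hydrolysate between hexokinase and o-toluidine, which also detects hydroxyethylated glucose, would expose the substitution error directly.

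I would require that o-toluidine measurement for the final figure, and meanwhile write: "Apparent recovery was 65%, but increased substitution makes this assay read low. Loss during infusion was therefore below 35%, probably around 15 to 25%."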